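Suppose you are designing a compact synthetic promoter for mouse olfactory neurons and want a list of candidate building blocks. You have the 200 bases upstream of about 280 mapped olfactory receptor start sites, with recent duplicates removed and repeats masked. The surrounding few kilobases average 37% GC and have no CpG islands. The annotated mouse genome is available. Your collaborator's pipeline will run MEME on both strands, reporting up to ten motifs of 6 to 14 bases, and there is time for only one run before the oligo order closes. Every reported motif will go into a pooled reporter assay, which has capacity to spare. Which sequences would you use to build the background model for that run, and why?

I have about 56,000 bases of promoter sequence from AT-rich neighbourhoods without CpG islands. What would I lose by telling MEME that this composition is ordinary? Any real element made mostly of A and T would become less surprising. Homeodomain sites, built around TAAT, are just such elements, and a protein can use them however easily they arise by chance.

A matched background is attractive when each reported motif must stand as a statistical claim. Here I only need candidates. The reporter pool can discard false ones cheaply, whereas nothing downstream can restore an omission. Mouse promoters as a whole, near 50% GC, would give AT-rich sites a better chance, at the price of some dull tracts among my ten slots.

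That establishes a risk, but I cannot calculate which motifs will cross the threshold. What little experimental evidence there is for this gene family has to fill the gap: local backgrounds tend to lose the homeodomain motif, while a general promoter background retains it together with the GC-rich O/E motif. I would not assume that intergenic DNA does the same.

I would use genome-wide mouse promoters for the background and send every motif to the assay. Afterwards, counting matches in dinucleotide-preserving shuffles would flag those explained by composition alone. I am fairly confident in this choice, though rare sites may still escape.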